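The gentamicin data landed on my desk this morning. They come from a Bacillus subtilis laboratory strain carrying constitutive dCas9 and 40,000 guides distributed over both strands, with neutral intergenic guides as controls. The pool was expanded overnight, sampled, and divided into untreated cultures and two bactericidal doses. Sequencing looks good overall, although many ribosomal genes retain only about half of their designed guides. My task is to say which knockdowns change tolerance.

Losing about half the ribosomal guides suggests that one orientation has gone. The coding-strand guides probably repressed too strongly to last through expansion, leaving the template-strand ones. I will confirm that by labeling strands. It would be easy to dismiss the remainder as inactive, but even slight repression matters for these genes, so they are my partial loss-of-function alleles.

For each dose, I will take log2(treated/untreated) of guide frequencies. Genes with at least two well-counted coding-strand guides get scored from those. Depleted essential genes get a separate, labeled score from template-strand guides. Z is the gene mean minus the intergenic mean, divided by the intergenic standard deviation, and corrected Mann-Whitney tests against those same controls will assess significance.

The key figure will show template-strand responses by functional class. I expect translation to move upward, perhaps further at the higher dose, whereas cell wall and replication genes may fall. A flat gene settles nothing. A small deficit in log2(untreated/initial) would support real knockdown, but I want absolute colony counts before claiming protection.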